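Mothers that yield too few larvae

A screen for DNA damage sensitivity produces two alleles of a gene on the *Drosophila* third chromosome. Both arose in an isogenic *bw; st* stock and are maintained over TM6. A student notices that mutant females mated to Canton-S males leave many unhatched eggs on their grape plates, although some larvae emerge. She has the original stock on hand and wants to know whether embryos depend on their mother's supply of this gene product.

The original stock looks like the perfect control, but an unmutagenized inbred line can lose around half its eggs. Against that baseline, a real defect may vanish. Balancer sisters carry the opposite risk, because they mask recessive background defects and can make the mutation look too severe. The student needs both controls, and she needs to see when their embryos fail.

1. Cross parental females, mutant/TM6 sisters and mutant females to Canton-S. Use mutants carrying both alleles, so that unrelated induced lesions are complemented.

2. Hold 300 to 400 eggs per genotype for 48 hours at 25°C. Calculate hatching as one minus the fraction unhatched. Examine the controls first, since a large gap between them means that hatching alone cannot establish a partial effect.

3. Fix brief collections about 50 and 90 minutes after laying, obtaining at least 150 eggs per cross. Stain with DAPI. Through cycle 8, use cycle ≈ 1 + log2(nuclei), and judge later cycles from peripheral nuclei.

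4. Model cycle by ordinal logistic regression on maternal genotype and collection time. Rank the three pairwise P values from smallest to largest and test them against 0.0167, 0.025 and 0.05. Stop when one fails.

5. Locate the background arrest by comparing the controls. In *bw; st*, look for eggs that never finish the first mitosis. Exclude embryos stalled at the identified stage from all three genotypes and fit again. Present both analyses with the fractions excluded.

6. Infer a maternal effect if the controls now agree and the mutant differs from each. If the mutant resembles the parent, background remains a sufficient explanation.

A mutation acting at the background's own arrest stage cannot be isolated this way and calls for outcrossing or transgenic rescue. The parental defect is unmapped and thinly documented, so each laboratory should measure its own controls and never subtract parental losses as a fixed correction.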